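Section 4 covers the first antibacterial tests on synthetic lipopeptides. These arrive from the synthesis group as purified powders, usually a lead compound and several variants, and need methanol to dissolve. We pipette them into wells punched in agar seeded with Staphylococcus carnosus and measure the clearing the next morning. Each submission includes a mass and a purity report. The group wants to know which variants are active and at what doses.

1. Test 0.05, 0.5, 5, 50 and 100 µg per well. Never rely on the top dose alone, because a hydrophobic peptide's zone may be gone tenfold above its optimum.
2. Use 50 µL throughout, log concentrations and include a methanol well, so that solvent effects stay separate.
3. Refine in doublings around the optimum and toward the first higher blank, because activity can have an upper boundary.
4. Base spacing on the broadest pilot zone plus a margin, since mid-range zones may otherwise merge.
5. Pair high-dose blanks with an active dilution from the same vial. Inhibition by the dilution excludes spoiled stock and insensitive cells.
6. Compare variants near the lead's optimum, but complete the series before declaring inactivity, since their ranges may differ.
7. Plot all wells and report the lowest, best and highest inhibitory doses. Rising or saturating fits would conceal a downturn, so reserve them for data without one.

Little is known about how common such downturns are or why they occur. Establish the range anew for each compound and organism.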